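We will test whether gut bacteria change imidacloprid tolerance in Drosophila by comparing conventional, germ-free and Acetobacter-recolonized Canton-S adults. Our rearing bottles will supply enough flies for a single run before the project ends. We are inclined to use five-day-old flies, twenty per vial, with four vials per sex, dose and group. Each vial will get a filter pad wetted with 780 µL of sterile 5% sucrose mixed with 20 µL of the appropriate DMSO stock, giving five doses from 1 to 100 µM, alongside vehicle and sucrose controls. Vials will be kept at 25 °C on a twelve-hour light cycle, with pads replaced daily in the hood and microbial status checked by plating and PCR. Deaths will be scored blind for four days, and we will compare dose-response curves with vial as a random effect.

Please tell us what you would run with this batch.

The solvent deserves attention, because 20 µL in 800 µL is 2.5% DMSO, in the flies' only food and water for four days. That could be harmful in itself, and the three groups may not withstand it equally. The vehicle control would reveal deaths from DMSO, but it could not rescue the run or show whether sublethal solvent stress had sensitized one group to imidacloprid. I am unsure how large the effect would be, but it is cheap to reduce.

Germ-free flies presumably also differ from conventional ones in having been bleached as embryos. The recolonized group covers this, provided it comes from the same treated eggs. Bacteria may dwindle on sucrose with daily pad changes, which plating should reveal. Germ-free flies may also carry more fat and so last longer once intoxication stops them feeding. That would still be a bacterial effect on survival, though it means a shifted curve would not establish detoxification.

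The dose range is the other serious risk. Imidacloprid can immobilize adult flies at concentrations well below those that kill them promptly, so 100 µM may leave more than half alive at day four, especially among females. With no second batch, curves that never cross their midpoint would leave little to compare. Wider spacing sacrifices some precision, but makes that outcome much less likely.

I would run the same groups, replication and blind scoring, with DMSO cut to 0.5% by adding 4 µL of stock to 796 µL of sucrose, and the vehicle control matched. I would also spread the five doses across 4, 16, 63, 250 and 1,000 µM. The highest needs a 200 mM stock, about 51 mg/mL, which should dissolve in DMSO and remain in solution once diluted.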